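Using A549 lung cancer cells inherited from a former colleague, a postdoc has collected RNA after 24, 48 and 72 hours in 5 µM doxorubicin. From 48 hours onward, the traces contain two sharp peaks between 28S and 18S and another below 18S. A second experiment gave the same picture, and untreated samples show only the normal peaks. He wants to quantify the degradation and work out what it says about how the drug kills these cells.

A trace reflects the cells' response, any organisms living with them, and the extraction. Each step follows from separating these contributions, and the first two matter most.

1. Clean cells under chemotherapy typically yield fragments of many lengths, which form a smear. Mycoplasma can replace this with a few bands while leaving untreated RNA intact, and repeats from one stock share the infection. Therefore, test the cultures actually used by PCR before inferring any mechanism.

2. A positive test does not establish cause. The effect's generality is unsettled, and apoptosis and antiviral responses also give bands. If positive, repeat with clean or cured and retested cells. A switch to smearing implicates infection. Pursue specific cleavage only if clean cells retain the bands.

3. Handling damage should not track exposure. Extract untreated controls alongside a series covering 1–10 µM and 24–72 hours. Intact controls and increasing smear support a real response.

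4. Degradation moves signal out of the main peaks, so calculate the RNA disruption index as total abnormal area / (28S area + 18S area). Include diffuse signal, fix the boundaries, and normalize to matched controls. Published values use a proprietary algorithm and may differ.

5. The ratio needs measurable signal, so choose doses leaving more than about 5 ng/µL of RNA. Report samples too degraded to score, since omitting them understates the effect.

6. Bacterial rRNAs near 1.5 and 2.9 kilobases can resemble fragments. Check origin by northern blotting with probes for both ends of 28S. Even host fragments may have been shaped by infection.

7. The trace does not measure death. Confirm it through counts below pretreatment numbers, failed regrowth without drug, and increased sub-G1 DNA content.

If these checks agree in clean cells, he can report disruption associated with cell death, without naming a nuclease or pathway. A low index would not prove survival.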